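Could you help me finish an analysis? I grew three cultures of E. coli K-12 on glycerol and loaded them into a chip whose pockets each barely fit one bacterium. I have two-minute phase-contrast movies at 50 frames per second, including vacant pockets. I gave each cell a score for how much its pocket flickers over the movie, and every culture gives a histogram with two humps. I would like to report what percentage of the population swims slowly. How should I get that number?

What stands out is that your pockets barely fit a cell. So confined, a good swimmer can alternate between vigorous motion and long slow spells, possibly because the walls hinder flagellar bundling. Any cell filmed mostly during a spell lands in your lower hump and inflates it. All three cultures would share that error, so their agreement cannot rule it out.

1. Go back to each pocket's mean intensity over time. In a sliding window of about 5 seconds, compute M(t) = SD(window)/SD(empty pocket), where SD is standard deviation.

2. Film dead and nonmotile controls under the same flow. Do not use them to discard cells first, since you could lose about half the lower hump.

3. Pool the M values, weighting cells equally. If there are two modes, fit two Gaussians and put the threshold where their weighted densities cross. Otherwise, report the continuous distribution.

4. Plot M(t) for individual cells. This is the decisive step: if one cell visits both levels, the humps at least partly reflect temporary states.

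5. Find each cell's slow-spell durations and q, its fraction of windows below threshold. Call it persistently slow above 0.9, persistently fast below 0.1, and switching otherwise. These cutoffs are untested starting points.

6. Report all three fractions with the observation time. Your percentage is the persistently slow cells out of all cells. Say how many of them resemble nonmotile controls, and give mean q separately as time spent slow.

7. Compare that percentage with your lower hump's weight, because the size of the bias is not well established. Vary the window and cutoffs, then truncate the movies. If the percentage is still falling at two minutes, call it an upper bound and film longer.

8. Resample cultures and cells for error bars, since overlapping windows are dependent.

The result describes motion in these pockets. Claims about free swimming need unconfined tracking.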